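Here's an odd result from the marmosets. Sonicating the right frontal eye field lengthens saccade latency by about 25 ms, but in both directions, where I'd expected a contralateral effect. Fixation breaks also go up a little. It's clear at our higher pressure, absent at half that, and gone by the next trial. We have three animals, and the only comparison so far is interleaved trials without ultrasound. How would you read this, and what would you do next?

I'd read this as a sensory distraction until shown otherwise, most likely the animals hearing the pulsing through the skull or feeling it on the scalp. That fits the bilateral slowing, fixation breaks and pressure dependence, and trials without ultrasound don't control for it. A real effect on fixation or saccade initiation remains possible, especially as the focus may cover several areas in such a small brain.

1. Sonicate a site outside the oculomotor network at the higher pressure, with similar coupling and distance from the ears. This is the most informative test, because the same delay there points to a nonspecific cause.
2. Ramp the pulse edges over several milliseconds, lengthening pulses if necessary, and play matched masking sound on all trials. Include some trials with a similar sound alone. If the delay survives masking but also occurs off target, try topical anesthetic on the scalp.
3. Reanalyze your existing data for contralateral minus ipsilateral latency in each animal, since a small lateralized effect could sit beneath the general slowing. Check for blinks at onset too.
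4. Compare left and right frontal eye fields in a two-target choice task with varied onset asynchrony. A bias that reverses with hemisphere would be convincing.

If you can't remove the sensory cue, sonicate before the task and test afterward, against the same control site.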